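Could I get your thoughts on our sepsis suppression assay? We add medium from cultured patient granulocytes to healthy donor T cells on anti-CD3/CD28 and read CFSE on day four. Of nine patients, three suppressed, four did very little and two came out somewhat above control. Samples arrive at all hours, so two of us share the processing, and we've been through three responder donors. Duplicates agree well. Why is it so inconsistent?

My best bet is variation in how the conditioned medium is made, on top of real patient differences. Good duplicates only vouch for the final plating. I'd consider these causes, in order:

- Processing delays change granulocyte activation, death and arginase release. Set a limit, ideally two hours from the draw.
- Culture time and density may drift with arrival time and operator. Medium from healthy neutrophils can stimulate T cells when harvested within a day, turning suppressive at two to three days as arginase depletes arginine. Septic cells may differ, so compare 24, 48 and 72 hours, then both use one time and density.
- You may be collecting different cells. In sepsis, many suppressive granulocytes band with the PBMCs, so a pellet preparation misses them. Use whole blood magnetic isolation, and record purity and viability.
- Responders differ in sensitivity, and strong stimulation hides suppression. Freeze aliquots from one donor and titrate anti-CD3 to a submaximal response.
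- Patients vary with illness stage, severity and steroids, so standardise the sampling day.

The quickest test is to run all nine supernatants, if you have leftovers, on one plate against two responders. Include medium incubated without cells and healthy granulocyte medium, and compare division index, since percent divided saturates. If the pattern disappears, blame the responders or assay day. If it holds, plot suppression against delay, culture time and operator, then split one blood sample between you, processing portions immediately and four hours later.

If handling explains little, treat the spread as probably biological. The two results above control could be ordinary variation or mild stimulation, so keep them in.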